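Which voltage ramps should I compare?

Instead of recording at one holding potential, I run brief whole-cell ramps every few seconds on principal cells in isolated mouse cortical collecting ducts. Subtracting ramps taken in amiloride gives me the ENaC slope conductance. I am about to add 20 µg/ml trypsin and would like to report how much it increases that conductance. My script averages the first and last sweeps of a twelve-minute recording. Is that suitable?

Your last sweeps will come too late. Trypsin's effect tops out around 3–5 minutes and then wanes, whereas ENaC activity in this segment slowly climbs even without enzyme. Using conductance avoids neither problem.

Keep switching amiloride off and on in two-minute cycles, allowing full washout, to obtain the amiloride-sensitive conductance G each time. Counting minutes from trypsin addition, compute G(+3)/G(−1) for every cell. Run other cells through a sham solution change, and subtract their average G(+3)/G(−1) from each treated value. Only one laboratory's experience supports these times, so check your peak before committing.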